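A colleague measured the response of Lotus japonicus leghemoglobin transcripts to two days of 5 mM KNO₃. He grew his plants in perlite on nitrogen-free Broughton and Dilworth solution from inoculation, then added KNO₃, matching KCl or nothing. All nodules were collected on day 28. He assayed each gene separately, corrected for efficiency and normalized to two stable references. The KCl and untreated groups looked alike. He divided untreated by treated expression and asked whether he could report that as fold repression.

His calculation is appropriate. Such ratios can understate repression when the control feed contains a little nitrate, because even the 0.5 mM commonly used for nodulating plants lowers leghemoglobin transcripts. These plants were raised on nitrogen-free solution and the controls stayed on it, so there was no background nitrate to depress the baseline. He needs neither a correction nor another batch of plants.

He should report the ratio for each gene as planned, with its uncertainty across biological replicates, and describe it as the transcript response to two days of 5 mM nitrate.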